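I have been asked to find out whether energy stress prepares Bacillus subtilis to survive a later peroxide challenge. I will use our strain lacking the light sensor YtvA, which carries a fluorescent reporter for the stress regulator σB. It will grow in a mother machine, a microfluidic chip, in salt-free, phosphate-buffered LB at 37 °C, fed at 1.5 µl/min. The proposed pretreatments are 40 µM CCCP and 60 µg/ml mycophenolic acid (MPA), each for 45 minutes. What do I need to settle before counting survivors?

The natural first move is to give both drugs the same 45 minutes and compare survival. But in this strain and chip, MPA raises the reporter about ten times more slowly than CCCP. CCCP reaches half-maximum within half an hour and then fades, while MPA takes about three hours to get halfway and stays high. I would be challenging the MPA cells before most of their response, and a negative result would tell me little.

So I need a pilot first.

1. I will time dye through the tubing, which can take nearly an hour at this flow, and count from drug arrival.
2. I will let the cells grow unstressed for 10–12 hours.
3. I will run both drugs and matched DMSO controls side by side, imaging every 10 minutes for at least 10 hours. I will also record elongation and an always-on reporter.
4. I will drop dying or crowded lineages from the pilot, average the rest, and locate CCCP's peak.
5. For MPA, I will first try averaging four to six frames once (signal − baseline)/(maximum − baseline) stays above 0.9. Six to eight hours is only my starting guess, and a climbing curve means a longer run.
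6. If growth slows or the always-on signal rises, I will correct for reduced dilution by growth. I will also run ΔrsbP cells, which cannot signal energy stress to σB, so any rise left in them has another source.

Whether MPA protects at all, and whether protection needs the plateau, is unsettled. My survival experiment therefore needs both timings, with DMSO and σB-deletion controls at each. Exclusions must rest only on frames before the challenge, or I would be discarding the deaths I want to count.

I will book the pilot, then challenge CCCP cells at their peak and MPA cells both early and on the measured plateau.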